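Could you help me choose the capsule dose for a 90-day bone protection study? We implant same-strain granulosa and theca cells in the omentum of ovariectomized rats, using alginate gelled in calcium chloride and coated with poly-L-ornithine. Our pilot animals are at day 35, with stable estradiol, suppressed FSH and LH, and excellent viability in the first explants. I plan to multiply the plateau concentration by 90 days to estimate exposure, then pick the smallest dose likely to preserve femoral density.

Your capsules are coated and calcium-gelled, and your readings stop just before such implants can change. Estradiol may start a partial decline around day 40-60, with progesterone flat, gonadotropins suppressed and cells alive. Multiplying out the plateau could overstate exposure and leave you underdosing. Some labs obtain sustained output with calcium, and the discrepancy is unexplained, so establish your own time course first.

1. Keep the pilot running and measure estradiol every week to day 90, along with progesterone, FSH and LH. This is the essential step. Do not thin out sampling during days 60-90, when differences should be clearest.

2. Add otherwise identical calcium and strontium groups. Select the strontium chloride concentration by testing integrity, viability and secretion. It may prevent both mineral deposits and decline, but it has had little testing and is not always needed.

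3. Include ovary-intact rats and ovariectomized rats with empty capsules made with each crosslinker. Strontium itself affects bone, so unmatched controls could make you credit its effects to your cells.

4. Calculate the retained fraction, R = (T90 − C90)/(T30 − C30), where T and C are mean estradiol in treated and matching empty-capsule rats on those days. Stable output gives about one. Also compare within-rat slopes after day 40 between gels.

5. Examine early and late explants with von Kossa staining. Mineral and falling estradiol only in the calcium group implicate the gel, although stiffness could be responsible instead of calcification. If both groups fall or progesterone rises, look into cell loss, oxygen supply and luteinization.

6. Estimate exposure from the area under each measured estradiol curve, subtracting background. Choose candidate doses in a formulation that holds its output, and confirm them against femoral density. Simply adding capsules may raise the early level without stopping the later slide.

Repeat the check if you change site, cell source or duration.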